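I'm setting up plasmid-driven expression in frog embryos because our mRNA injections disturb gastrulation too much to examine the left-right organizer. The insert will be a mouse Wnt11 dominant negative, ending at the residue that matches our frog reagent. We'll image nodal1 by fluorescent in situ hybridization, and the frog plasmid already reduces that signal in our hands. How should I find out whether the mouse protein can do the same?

A negative result from that single insert could lead you to dismiss mouse Wnt11 when only the endpoint was poor. Alignment does not reliably preserve inhibitory strength, even with a native ending and the conserved cysteine. Trimming another 12 residues improves the human inhibitor while impairing the frog one. That knowledge covers just two orthologs, so mouse needs its own comparison.

Make your planned insert together with one about 12 residues shorter and, if possible, other nearby stops. Put each stop codon directly after native sequence.

Rank them first as mRNAs, injected dorsally at one dose into siblings, with full-length mouse Wnt11 and the frog inhibitor as references. Detect the mouse proteins through a common epitope, divide each band by its loading control, and compare with full length. Classify pitx2c as left, right, bilateral or absent. Favor good accumulation combined with more absent expression, since excess signaling mainly produces bilateral expression.

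Then move the winner into your plasmid and image nodal1. Keep the frog plasmid alongside, because comparable performance as mRNA does not guarantee comparable performance from DNA.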